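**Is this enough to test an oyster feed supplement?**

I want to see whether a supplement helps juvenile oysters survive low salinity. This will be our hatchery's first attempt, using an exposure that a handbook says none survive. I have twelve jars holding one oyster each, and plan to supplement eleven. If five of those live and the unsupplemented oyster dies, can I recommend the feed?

Run a full unsupplemented group alongside, sized by a power calculation that assumes some will live. If half survive anyway, five survivors beside one dead control is an ordinary result for useless feed.

Claims that nothing survives can trace back to one comparable animal. The known example concerns African green monkeys, some of which survive a reportedly uniformly lethal Nipah challenge untreated. Your handbook may be right about oysters, but you have no long local record of deaths to show it. Get more jars and base your recommendation on the gap between groups.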